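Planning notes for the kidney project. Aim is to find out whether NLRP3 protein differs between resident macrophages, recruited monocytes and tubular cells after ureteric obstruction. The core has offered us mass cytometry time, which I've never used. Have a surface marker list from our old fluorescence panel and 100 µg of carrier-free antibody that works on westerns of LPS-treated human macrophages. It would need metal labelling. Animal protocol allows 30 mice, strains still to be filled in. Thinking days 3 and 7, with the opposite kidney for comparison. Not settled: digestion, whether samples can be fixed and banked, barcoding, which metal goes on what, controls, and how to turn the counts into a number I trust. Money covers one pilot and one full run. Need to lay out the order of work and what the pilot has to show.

First I need to show that this antibody detects fixed mouse NLRP3, which a human western doesn't establish. I'll list C57BL/6J and matched Nlrp3 knockouts on the protocol.

1. Before labelling, which could consume all 100 µg, I'll compare LPS-treated wild-type and knockout macrophages by fluorescence flow, changing clone if they overlap.
2. I'll put NLRP3 on a sensitive channel such as 165Ho and CD45 on 89Y, then retitrate. The panel needs CD11b, F4/80, CD64, Ly6C, Ly6G, EpCAM and CD13.
3. The pilot gets four wild types and two knockouts at day 7. I'll perfuse, digest in 1 mg/mL collagenase IV with DNase for 30 minutes at 37°C, label with cisplatin, fix in 1.6% formaldehyde and bank at minus 80°C, comparing fresh aliquots.
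4. It must recover all three populations, preserve markers after banking and separate wild-type macrophages from knockout. Tubular signal counts only if it exceeds knockout.
5. The full run gets seven wild types, three knockouts and two shams per day, since opposite kidneys compensate. I'll palladium-barcode balanced batches with a shared reference sample.
6. I'll report bead-normalised median counts per mouse, minus each population's knockout background.

If specificity or sensitivity fails, I'll blot sorted populations. I'll also save a slice of each kidney for RNAscope in case tubules survive digestion poorly.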